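A pulldown of the immune sensor RIG-I is supposed to collect the viral RNA that it recognises. Disable its ATP hydrolysis, which helps it release host RNA, and you collect more RNA, but with hardly any stimulatory activity. Host molecules have probably taken the available places.

Now consider an antibody test with several peptides in one well. The total coating is fixed, so every new peptide thins out the others. Weak responses can disappear, probably because antibodies can no longer attach by both arms. In either example, admitting more participants does nothing to enlarge the capacity that they share.

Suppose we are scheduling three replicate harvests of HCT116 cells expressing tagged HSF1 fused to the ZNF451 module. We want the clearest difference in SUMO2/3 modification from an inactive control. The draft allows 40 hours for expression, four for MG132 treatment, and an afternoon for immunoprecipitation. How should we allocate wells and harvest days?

Before filling the calendar, notice that we would be sparing a whole population of proteins that use the same supply as ours. When they keep more, ours can get less. Think of SUMO2/3 as the space in that well, and of accumulated conjugates as the added peptides. Every replicate could then underestimate modification, and averaging would never reveal it.

So schedule a pilot first. With a p53 fusion, MG132 can reduce modification, probably because free SUMO2/3 runs low. The evidence across laboratories is mixed, and HSF1 may behave differently. Compare vehicle with 20 µM MG132 for four hours, dividing the pulldown's SUMO2/3 signal by its tag signal. Unless the drug helps, book three independent harvests without it. Reserve wells each day for a module with both SUMO-interacting motifs mutated, since a single mutant cannot be trusted to be inactive in cells.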